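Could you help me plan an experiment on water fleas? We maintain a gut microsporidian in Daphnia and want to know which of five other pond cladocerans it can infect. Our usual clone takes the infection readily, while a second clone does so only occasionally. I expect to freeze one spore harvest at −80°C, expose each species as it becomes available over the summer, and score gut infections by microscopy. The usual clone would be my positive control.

Make the occasionally infected clone a control too, and plan around fresh spores. Your usual clone may become infected by an inoculum that would miss a marginal host.

The warning comes from nematodes. After a month at −80°C, Nematocida ausubeli can fail in the barely susceptible Oscheius tipulae while infecting essentially every Caenorhabditis elegans. That does not establish the same loss in your parasite, but it is a reason to check. Fresh spores avoid both freezing and ageing and are the best bet, though not proven superior in a direct comparison.

1. Keep infected cultures going, and have uninfected animals of comparable age ready for each harvest.
2. Count the spores and expose the animals within two hours of extraction.
3. Divide one preparation among all available species at your established dose. Use two clones per species and two replicate vessels per clone.
4. With every harvest, include unexposed animals and both control clones. Use enough of the poor host to expect several infections. If either control clone stays uninfected, examine the clone, dose and extraction before believing other negatives.
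5. Score at your parasite's usual temperature and development time, then examine negative groups again later.
6. Record spore history and infected and total counts. Write "no infection detected under these conditions" for blanks. With none among n independent animals, the 95% upper bound is about 3/n, so 30 animals leave room for roughly 10% infection with that inoculum.

Should repeated harvests be impossible, store an aliquot for the full intended period and compare it with fresh spores, at equal doses in replicate vessels of both control clones. If the preparations perform similarly in both, try the frozen stock and retain the poor host in each assay.

For this summer, keep the live culture running, accept any positives, and repeat frozen-stock negatives with fresh spores before excluding a species.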